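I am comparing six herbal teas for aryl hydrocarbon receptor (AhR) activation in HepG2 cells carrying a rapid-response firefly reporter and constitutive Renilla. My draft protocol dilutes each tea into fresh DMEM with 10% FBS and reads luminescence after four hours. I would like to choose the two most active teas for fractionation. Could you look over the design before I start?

Change the exposure fluid first. Even when stored in the dark, DMEM can push an AhR reporter a few hundredfold above its level in PBS. FBS suppresses that background unpredictably, by anywhere from a third to nearly all of it, so active teas can look weak and days can disagree.

Seed in normal medium the day before. Rinse gently, then add 100 µL per well of a 96-well plate of warm calcium- and magnesium-free PBS containing 10% tea. Pilot further dilutions to avoid toxicity and saturation. Match solvents throughout, and run teas, vehicle and a known agonist in triplicate, with and without the antagonist CH-223191 at 10 µM.

After four hours at 37°C, check attachment and lyse. Divide firefly by Renilla, then by the mean vehicle ratio in the same fluid.

Before choosing your two teas, repeat the comparison in pure adult human serum. Its background is also low, but the order can reverse, so report each ranking with its fluid. Treat close scores as unresolved, since fine ranking has not been validated.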